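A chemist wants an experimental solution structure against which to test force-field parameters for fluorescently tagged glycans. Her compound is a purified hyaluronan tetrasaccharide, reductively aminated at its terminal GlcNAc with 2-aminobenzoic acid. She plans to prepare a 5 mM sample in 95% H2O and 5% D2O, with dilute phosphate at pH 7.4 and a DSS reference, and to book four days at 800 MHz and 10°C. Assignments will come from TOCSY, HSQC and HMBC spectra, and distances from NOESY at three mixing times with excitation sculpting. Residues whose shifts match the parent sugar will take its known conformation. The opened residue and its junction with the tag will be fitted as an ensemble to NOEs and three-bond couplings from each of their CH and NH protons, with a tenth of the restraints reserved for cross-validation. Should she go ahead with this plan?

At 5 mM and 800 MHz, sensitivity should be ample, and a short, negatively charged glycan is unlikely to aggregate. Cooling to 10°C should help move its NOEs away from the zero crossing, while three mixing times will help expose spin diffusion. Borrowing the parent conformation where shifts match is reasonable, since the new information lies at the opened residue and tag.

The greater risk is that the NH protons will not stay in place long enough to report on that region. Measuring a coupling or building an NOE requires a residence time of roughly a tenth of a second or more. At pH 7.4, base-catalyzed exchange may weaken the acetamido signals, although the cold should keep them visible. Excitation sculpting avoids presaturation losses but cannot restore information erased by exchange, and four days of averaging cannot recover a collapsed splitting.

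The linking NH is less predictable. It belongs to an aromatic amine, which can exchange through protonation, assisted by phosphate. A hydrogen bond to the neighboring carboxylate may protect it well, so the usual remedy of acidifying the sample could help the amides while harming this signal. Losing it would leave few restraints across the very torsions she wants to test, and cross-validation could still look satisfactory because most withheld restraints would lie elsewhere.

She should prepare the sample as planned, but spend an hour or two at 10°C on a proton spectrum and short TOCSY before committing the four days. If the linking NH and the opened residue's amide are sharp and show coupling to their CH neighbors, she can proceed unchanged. That outcome is doubtful enough that the same session should include a titration, and the question is how far to take it. Base should slow the amine's exchange while speeding the amide's. Neither rate constant is known here, so the signals themselves should set the limit. Where the balance falls cannot be calculated from the stated facts and has had to be measured experimentally. With this tagged sugar, the two protons tend to be best observed together around pH 9 to 9.5, where the opened residue's amide still gives restraints. The evidence is narrow, and buffer or temperature may move the optimum.

She should record proton spectra of an aliquot at 10°C from pH 6 to about 10, with closer steps above 8.5, following both linker NH signals individually. The four days should then be spent where the weaker one is best. Comparing proton and carbon shifts there with those near neutrality will indicate whether the structure also applies outside alkaline solution.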